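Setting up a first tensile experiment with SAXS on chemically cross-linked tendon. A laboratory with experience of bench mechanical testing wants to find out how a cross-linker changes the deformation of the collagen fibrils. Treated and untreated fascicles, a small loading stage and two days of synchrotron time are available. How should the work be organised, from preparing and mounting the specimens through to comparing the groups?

I would stretch paired treated and control fascicles to failure while recording force, tissue strain and the collagen D-period together. The fractional change in D gives fibril strain, and its shortfall from tissue strain indicates sliding.

Do the groundwork at home. Halve each fascicle, cross-linking one half and incubating the other in matching buffer. Aim for two or three pairs from each of six animals, plus spares. Confirm the treatment's effect on the actual stage, and measure wet diameters. Glue the ends into sandpaper tabs, leaving a 10 to 20 mm gauge length, and add marks for video, since grip travel overestimates strain. Test in PBS in a cell with thin Kapton windows and a 1 to 2 mm liquid path, because drying shortens D.

Ask the beamline for a q range of about 0.05 to 1 nm⁻¹ and a shared trigger for the stage, camera and detector. Spend the first few hours on silver behenate calibration, buffer backgrounds and a damage test, repeatedly exposing a spare from each group until the peaks change. Stay well below that dose, starting around 0.1 s per frame and moving to a fresh spot each time.

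Preload to a common stress just enough to remove slack, record the starting D, then pull at about 1% per minute with a frame every 0.1 to 0.2% strain. Steps with holds are better if relaxation is your main interest. Allow 30 to 40 minutes per specimen, alternate the groups, and analyse the first pair immediately. Flag any slippage or breaks at the grips.

Fit a strong order, such as the third, consistently throughout. Check starting D between groups first. Methylglyoxal can shorten it, and if your cross-linker does too, fibrils can show more strain without reaching a longer period. If the shift is appreciable against the controls' extension to yield, rely on absolute D at yield and the maximum slope of stress against D (MPa/nm), with percentage strain alongside. Otherwise, compare fibril strain per unit tissue strain, the slope of stress against fibril strain, and fibril strain at yield. Either way, use paired differences with animal as the replicate. Keep these measures separate, since cross-linking can change extension to yield without making fibrils stiffer.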